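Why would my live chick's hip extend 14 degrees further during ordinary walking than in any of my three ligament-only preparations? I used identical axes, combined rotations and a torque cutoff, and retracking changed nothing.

Three preparations don't set an upper bound on living motion, even with your controls. Individual variation or a cautious torque cutoff could each explain it.

- Compare the three maxima. If they span 14 degrees or more, variation may suffice, as a fourth bird exceeds three others one time in four by chance. Match ages, and ideally test the filmed chick afterwards.
- Walking can load the hip beyond your cutoff. Put a fresh hip in the exact walking rotation and abduction, then extend it at one, two and four times the cutoff, discarding trials with loosening or tearing. If the gap closes reversibly, use the plateau of that curve.
- If it doesn't, press the femoral head into its socket, since load can shift the joint centre and slacken ligaments.
- Drying stiffens capsules, so keep them warm and wet with saline.

Meanwhile, include the live poses in your envelope.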